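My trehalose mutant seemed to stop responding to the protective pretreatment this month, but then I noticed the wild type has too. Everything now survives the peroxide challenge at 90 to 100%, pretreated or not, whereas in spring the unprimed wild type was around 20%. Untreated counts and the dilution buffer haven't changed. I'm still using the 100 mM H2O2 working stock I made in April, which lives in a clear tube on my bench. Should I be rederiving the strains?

No, keep the strains. Your peroxide has almost certainly decomposed. Dilute H2O2 breaks down in light and at room temperature, and months in a clear tube could leave very little. That would explain why both strains survive everything, and with no killing there is no protection to see.

Make a fresh working stock from a refrigerated, in-date bottle. A 30% solution is about 9.8 M, so 102 µl made up to 10 ml with ultrapure water gives 100 mM. Keep it dark and on ice, and discard it at the end of the day. If the pretreatment also uses the April stock, replace it there too.

The quickest check is absorbance at 240 nm in a quartz or UV-transparent cuvette. Dilute the old and new stocks tenfold and read against water. With an extinction coefficient of 43.6 per molar per cm, a true 10 mM solution reads about 0.44. Peroxide test strips will also reveal a large loss if you dilute into their range. If the new stock reads low as well, the parent bottle needs replacing.

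Before repeating the whole experiment, challenge unprimed wild type with the old stock and with fresh stock at half, one and two times your usual dose. I'd expect survival to return to around 20% with fresh peroxide, though you may need to adjust the dose if the April stock had already weakened during your spring runs.

If verified peroxide still doesn't kill, look at the cultures next. Cells nearing stationary phase are much more resistant, and dense suspensions clear peroxide quickly, so match the spring harvest OD and growth time. Then check whether the challenge medium has changed, since pyruvate and other scavengers can consume the dose. Only after that would I restreak from the freezer stocks.

Treat this month's runs as uninformative about the mutant, and include unprimed wild type in each future run to show that the challenge worked.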